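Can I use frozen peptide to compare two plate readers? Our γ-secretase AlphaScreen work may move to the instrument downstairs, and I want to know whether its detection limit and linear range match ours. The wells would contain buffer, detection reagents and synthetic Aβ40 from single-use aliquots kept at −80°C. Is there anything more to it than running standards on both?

Most people would start with an ordinary standard curve on each reader, and that is right here. The freezer concern reported for this kind of assay involves C99 substrate, which can give erratic low-substrate reactions after storage despite strong activity at saturation. Your wells contain no C99 and no cleavage reaction, so your standards do not have to stand in for reaction samples.

Thaw one aliquot, make one dilution series and split it between two matching plates, with triplicates and blanks. Read one plate per instrument after equal incubations, and choose on detection limit, precision and linear range.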